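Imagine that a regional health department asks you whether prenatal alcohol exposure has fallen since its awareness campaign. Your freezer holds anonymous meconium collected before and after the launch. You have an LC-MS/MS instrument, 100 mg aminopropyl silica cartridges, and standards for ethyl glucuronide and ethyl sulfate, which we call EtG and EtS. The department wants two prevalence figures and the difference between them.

Both figures depend on which specimens cross your cutoff, so begin with what comes off the cartridge. Your pKa table suggests ammonia in methanol. That releases both markers, but also meconium interferences that can distort your count. Going straight to 5% formic acid gives you dirty EtG too.

Here is what you do. Load your extract in 2:1 acetonitrile/methanol onto a conditioned cartridge, rinse with methanol and dry it. Now apply 1 mL of five parts ammonium hydroxide, the 25% stock, to ninety-five parts acetonitrile. Notice the solvent! You collect EtS, while EtG and the interferences stay, possibly through hydrophilic interactions.

Having done that, you can separate those two by acid strength. One millilitre of 1% formic acid in methanol carries away the interferences. Follow with 1 mL methanol, dry for three minutes, and collect EtG with 1 mL of 3% formic acid in methanol. Evaporate your fractions separately, since together they form ammonium formate and suppress your signal.

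Sorbent brands may differ, so test each fraction using spiked meconium. Then calibrate in matrix and compare your prevalences.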